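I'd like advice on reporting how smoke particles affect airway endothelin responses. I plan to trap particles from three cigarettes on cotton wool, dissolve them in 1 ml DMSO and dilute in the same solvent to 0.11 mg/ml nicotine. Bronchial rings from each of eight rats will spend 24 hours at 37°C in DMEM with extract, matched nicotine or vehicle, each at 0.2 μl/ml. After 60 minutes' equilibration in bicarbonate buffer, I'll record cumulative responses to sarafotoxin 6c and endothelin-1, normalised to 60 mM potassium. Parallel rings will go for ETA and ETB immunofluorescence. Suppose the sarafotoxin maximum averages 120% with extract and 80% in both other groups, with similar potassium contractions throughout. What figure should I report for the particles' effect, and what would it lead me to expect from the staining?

Your rings receive only part of the smoke. Gases mostly pass through the cotton, and insoluble material stays behind. However, smoke particles are largely tar droplets that dissolve well in DMSO, so the extract reasonably represents their chemistry. Incomplete trapping makes cigarette equivalents unreliable, but you can state the dose as 22 ng/ml nicotine in 0.02% DMSO.

Culture itself can alter endothelin responses, but all groups share those 24 hours. Nicotine alone matches vehicle, and similar potassium contractions exclude a shrinking denominator.

The last step, from receptor to force, is less direct. Sarafotoxin 6c selectively activates ETB, but stronger coupling or weaker epithelial relaxation could also raise its maximum, so force need not track receptor number proportionally.

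Report that DMSO-soluble smoke particle extract raised maximal ETB-mediated contraction by 40 percentage points of the potassium response, from 80% to 120%, or 1.5-fold, with a confidence interval paired by rat. Matched nicotine did not reproduce this. I would expect stronger smooth muscle ETB staining, scored separately from epithelium, though not necessarily 50% stronger. The result predicts nothing about ETA, for which you need endothelin-1 responses after ETB desensitisation or blockade.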